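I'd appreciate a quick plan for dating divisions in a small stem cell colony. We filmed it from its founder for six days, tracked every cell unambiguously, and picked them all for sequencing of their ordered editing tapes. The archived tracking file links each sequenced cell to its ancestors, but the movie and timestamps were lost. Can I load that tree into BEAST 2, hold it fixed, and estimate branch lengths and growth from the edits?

Yes, go ahead. Growth can be badly overestimated when you lock in a tree guessed from edit similarity, apparently because the model accommodates wrong relatives by making their splits very early. Your relationships were observed on film, so that source of error is absent. Switch off topology moves, set the origin to six days, and fit node times with the sequential editing model under a birth-death prior with complete sampling. Quote net growth with its credible interval, which may be wide for such a small colony.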